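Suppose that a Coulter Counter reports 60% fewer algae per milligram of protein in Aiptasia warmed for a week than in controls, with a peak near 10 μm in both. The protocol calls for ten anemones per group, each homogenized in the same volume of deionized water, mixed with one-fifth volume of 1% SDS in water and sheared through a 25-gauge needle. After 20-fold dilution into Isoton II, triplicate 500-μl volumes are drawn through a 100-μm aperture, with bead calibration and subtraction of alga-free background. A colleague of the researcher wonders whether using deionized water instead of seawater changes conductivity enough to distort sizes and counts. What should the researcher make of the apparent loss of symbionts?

The obvious reading is that the warmed anemones have bleached, retaining about 40% of the control density of symbionts per milligram of protein.

The colleague's question is reasonable because a Coulter Counter detects the change in electrical resistance as each particle displaces electrolyte in the aperture. If the suspension conducted very poorly, pulse sizes could shift and cells could fall outside the counting window. To create this result, though, the shift would need to be large and to affect warmed samples more than controls.

Neither condition is met. After a 20-fold dilution, the liquid passing through the aperture is 95% Isoton II, so its conductivity is only about 5% below that of the pure diluent. Even if that carried over fully into apparent volume, it would change diameter by less than 2%, or roughly 0.2 µm on a 10 µm cell. That cannot move most of a population out of a sensible counting window. Both groups also received the same preparation, and their matching peaks near 10 µm show that the algae are being sized alike and at the expected diameter. The algae's sturdy walls protect them from bursting in deionized water while the host tissue breaks up.

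Provided the difference is clear against the variation among the ten animals per group, the researcher should report it as a real decline. A week of warming reduced symbiont density by about 60%.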